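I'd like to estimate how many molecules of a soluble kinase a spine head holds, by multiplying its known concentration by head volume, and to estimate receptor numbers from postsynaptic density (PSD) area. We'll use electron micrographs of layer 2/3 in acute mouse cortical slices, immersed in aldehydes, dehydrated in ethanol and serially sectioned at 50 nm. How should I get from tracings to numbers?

You'll be pairing a concentration from living cells with the volume of a preserved object. Preservation moves material while immobilising it, and some components may change more than others. In Alzheimer's model mice, for instance, one fixation and staining routine smears one plaque peptide while barely affecting another, possibly because the plaques are too weakly fixed.

Your head is mostly cytoplasm, whereas your PSD is a protein scaffold. If only the head contracts, you'll underestimate the kinase and conclude that each receptor has too few enzymes serving it.

In slices prepared like yours, heads can indeed have little more than half the volume seen after high-pressure freezing, with PSDs unchanged. Laboratories' results are mixed, so check your own material. Freeze part of each animal's tissue under high pressure within minutes of dissection, freeze-substitute it, and measure about 300 random profiles per preparation. Find the multiplier that best matches fixed head areas to frozen ones. Its square root corrects diameter, and the cube of that root corrects volume. Compare PSD lengths separately. Until then, use ×1.22 for head diameter, ×1.81 for the volume in your kinase estimate, and ×1 for PSDs.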